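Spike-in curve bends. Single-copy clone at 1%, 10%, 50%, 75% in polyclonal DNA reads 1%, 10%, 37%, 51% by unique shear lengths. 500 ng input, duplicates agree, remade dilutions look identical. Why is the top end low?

You're almost certainly running out of distinct shear lengths. A site can only produce a few hundred usable lengths, and 500 ng is about 75,000 cells' worth of DNA. Even at modest recovery, independent molecules from an abundant clone share lengths and get counted once, while the rare background sites are counted in full. That reproducibly flattens the top end.

To confirm it, plot the lengths seen for the spike-in site. At 50% and 75%, nearly every position across the main size range should be occupied. Raw read fractions should also sit closer to the expected values, although they carry PCR bias.

For existing data, use read fractions for the dominant clone if they track your dilutions, and keep shear counts for clones around 10% or below. The sonicLength R package estimates molecule numbers allowing for these collisions, but can still leave dominant clones well short, because extra molecules barely change the count once most lengths are taken. For the next run, use a linker with a random UMI of about 12 bases and count UMI and shear position combinations, merging UMIs that differ by one base. Check it against the same dilutions.

If you can't change linkers, split the DNA across separately indexed ligations of 25 to 50 ng and sum their counts. Test one at the 75% point first, and reduce the input further if it still reads low. Deeper sequencing won't help. For dominant clones where the exact percentage matters, use junction-specific ddPCR.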